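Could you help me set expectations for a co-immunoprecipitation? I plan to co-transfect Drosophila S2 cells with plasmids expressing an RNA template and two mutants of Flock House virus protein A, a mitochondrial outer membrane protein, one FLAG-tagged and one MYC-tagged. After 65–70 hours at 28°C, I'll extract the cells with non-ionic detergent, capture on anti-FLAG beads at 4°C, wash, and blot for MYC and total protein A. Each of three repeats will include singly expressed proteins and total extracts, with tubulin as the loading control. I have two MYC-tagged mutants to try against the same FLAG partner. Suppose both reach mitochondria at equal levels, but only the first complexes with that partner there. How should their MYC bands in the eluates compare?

The step I'd think hardest about is extraction, because the detergent also frees protein A to meet new partners. Your second mutant could therefore join the FLAG protein in the tube. To erase the difference, though, it would have to assemble efficiently in a cold, dilute extract after failing to do so over nearly three days concentrated on the same membrane. That is unlikely unless detergent exposes a previously hidden binding surface. Mixing your singly transfected cells before lysis would measure this contribution.

The detergent could also leave membrane fragments that carry both proteins onto the beads as mere neighbours. However, the mitochondrial outer membrane is readily dissolved by ordinary non-ionic detergent concentrations. With excess detergent, a clarifying spin and detergent in the washes, I'd expect only background from this.

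Finally, the RNA template could tether two protein A molecules that never touch. To give matching bands, that bridge would have to survive extraction and washing about as well as the true complex. It would also probably have linked the second mutant to its partner in cells, contrary to your premise. An RNase-treated aliquot would be a useful follow-up if that mutant gives an unexpected band.

I'd expect a clear MYC band with the first mutant and little or none with the second, close to the MYC-only control on anti-FLAG beads. Their MYC inputs should be similar, with tubulin confirming input loading. Check that bait recovery is comparable too, ideally with anti-FLAG, since the total protein A signal includes both partners. The first mutant's band may represent only a modest fraction of its input, because complexes containing only MYC-tagged protein will not be captured.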